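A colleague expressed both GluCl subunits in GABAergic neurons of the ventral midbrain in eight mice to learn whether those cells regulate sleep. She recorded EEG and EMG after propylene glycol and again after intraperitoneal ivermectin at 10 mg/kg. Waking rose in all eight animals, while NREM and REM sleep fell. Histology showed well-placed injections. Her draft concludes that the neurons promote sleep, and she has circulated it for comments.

The conclusion should come out, and softening it to "may promote sleep" would not help. At this dose, ivermectin can cause the same changes in mice with no working channel. Agreement across animals offers no protection, since all of them received the drug. The draft should say that the pattern matches ivermectin's own action and leaves the neurons' role unresolved.

For the repeat, she needs surgically matched mice expressing only the β subunit. She should try 5 mg/kg in them, comparing a baseline day with at least two days after dosing, and check that the confidence intervals rule out meaningful sleep shifts. She should also confirm silencing in two-subunit mice, using c-Fos and a cell-type marker on day two. Halving the dose again risks having no effect, although the evidence for these limits is slim.

Both groups should then receive vehicle followed by the validated dose at matching circadian times, with four days of recording split by day and lighting phase. The silencing estimate is (ivermectin − vehicle) in two-subunit mice minus (ivermectin − vehicle) in controls, tested as a group × treatment interaction.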